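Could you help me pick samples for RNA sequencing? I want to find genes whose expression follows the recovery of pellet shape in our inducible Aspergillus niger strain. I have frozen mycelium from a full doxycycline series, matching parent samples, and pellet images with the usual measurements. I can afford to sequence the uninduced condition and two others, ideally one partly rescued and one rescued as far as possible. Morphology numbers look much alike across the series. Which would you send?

Most people would sort by morphology number, but that could mislabel your sequencing groups. Healthy hyphae reappearing on parts of a pellet reduce solidity, offsetting its improved aspect ratio, so recovering cultures can score as unrescued.

Instead, compare each dose with its parent control on diameter, aspect ratio and percentage of fungal area in pellets, taken individually. Send the closest dose and a clearly intermediate one. Before rejecting either for low solidity, look at whether its ragged edges are new growth, damage or misdrawn outlines, because this pattern is not established across strains.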